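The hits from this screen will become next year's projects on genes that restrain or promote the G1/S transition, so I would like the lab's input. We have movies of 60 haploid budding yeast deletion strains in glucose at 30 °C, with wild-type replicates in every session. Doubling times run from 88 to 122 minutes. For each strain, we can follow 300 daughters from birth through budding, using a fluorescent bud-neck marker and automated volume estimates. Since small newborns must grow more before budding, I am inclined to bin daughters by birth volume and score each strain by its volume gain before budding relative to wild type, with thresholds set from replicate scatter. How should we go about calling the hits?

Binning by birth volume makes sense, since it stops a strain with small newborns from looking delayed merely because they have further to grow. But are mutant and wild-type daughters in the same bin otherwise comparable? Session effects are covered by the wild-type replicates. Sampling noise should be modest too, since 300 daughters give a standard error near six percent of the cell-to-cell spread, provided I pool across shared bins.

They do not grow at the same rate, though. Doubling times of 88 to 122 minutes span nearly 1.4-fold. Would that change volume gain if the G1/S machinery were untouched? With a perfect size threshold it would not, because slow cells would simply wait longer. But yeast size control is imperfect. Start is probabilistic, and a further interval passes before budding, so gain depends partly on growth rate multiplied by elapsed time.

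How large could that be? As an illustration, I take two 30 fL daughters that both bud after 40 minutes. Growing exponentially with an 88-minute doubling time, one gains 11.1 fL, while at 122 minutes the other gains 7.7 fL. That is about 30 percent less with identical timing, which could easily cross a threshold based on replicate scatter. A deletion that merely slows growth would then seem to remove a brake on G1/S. Equally, the slow daughter could be delayed to about 55 minutes and show a perfectly normal gain, so I would overlook a promoter.

Was I entitled to give both daughters the same 40 minutes, though? I assumed it for illustration, and imperfect size control does not imply it. It happens to be close to how yeast behave, a finding from limited experiments rather than from theory. At a given birth size, G1 length barely depends on growth rate for doubling times of about an hour and a half to two hours. Elapsed time therefore avoids the bias in volume gain.

I would rank strains by their average difference from wild type in median G1 minutes across shared birth-volume bins, calling those beyond replicate scatter. Negative scores suggest lost brakes, and positive scores lost promoters. As a safeguard, slow the wild type to about 120 minutes with another carbon source and confirm that its size-matched timing holds. My confidence is good, with the reservation that deletions may not slow cells in the way nutrients do.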